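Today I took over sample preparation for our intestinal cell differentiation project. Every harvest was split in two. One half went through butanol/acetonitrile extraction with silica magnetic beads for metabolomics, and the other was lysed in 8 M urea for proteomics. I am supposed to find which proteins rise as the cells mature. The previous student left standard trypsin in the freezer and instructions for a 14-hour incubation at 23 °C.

The beads made me pause. If I were digesting protein aggregated on them, I would choose heat-stable rapid trypsin for 40–60 minutes at 60 °C to gain about a quarter more identifications, and I would distrust the overnight digest's flattering missed-cleavage rate.

But only the metabolomics half touched beads. My half is in urea solution, where the inherited instructions work well. I will reduce, alkylate, dilute to 1 M urea and add one part trypsin to fifty parts protein this evening. Acidification and desalting can follow in the morning.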